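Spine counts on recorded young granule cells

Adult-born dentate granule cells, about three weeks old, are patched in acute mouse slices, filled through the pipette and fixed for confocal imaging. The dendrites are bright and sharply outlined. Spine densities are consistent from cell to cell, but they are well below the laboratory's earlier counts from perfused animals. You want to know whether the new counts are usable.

Likely cause: Immature granule cells can show a little over half their perfusion-fixed spine density after patching and filling in slices. New spines may retract, although this is unproven. More dye cannot reveal a lost spine, and the spine gains known from sliced CA1 concern unpatched neurons of another type.

What to do:

1. Multiply a perfusion-fixed baseline, matched for cell age and dendritic layer, by 0.56. Counts around 0.4 to 0.75 of baseline are plausible.
2. Evidence for that factor is thin, so replace it with your own mean filled density divided by mean perfused density. Keep time since slicing, filling duration and fixation constant.
3. Image unpatched labeled cells in the same slices, matching marker and brightness. A deficit against perfused tissue implicates slicing or fixation. A further deficit in filled cells implicates patching or filling.

The counts remain usable against controls prepared identically. Report treated-to-control ratios, which appear to transfer between preparations better than absolute densities, and never pool filled and perfused cells.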